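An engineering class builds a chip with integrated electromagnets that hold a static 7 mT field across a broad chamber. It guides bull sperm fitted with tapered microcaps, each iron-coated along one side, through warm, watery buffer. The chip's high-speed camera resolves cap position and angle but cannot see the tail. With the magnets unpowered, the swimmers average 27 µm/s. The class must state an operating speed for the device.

**1. Is 27 µm/s a sound operating figure, given that powering the magnets leaves the cap's size and shape unchanged?**

It is probably too low. Drag is only part of the problem, because the tail adjusts to constraints on the head. A static field of this strength can make capped bull sperm about 1.6 times faster without quickening the beat. Limiting yaw, the head's side-to-side turning, is thought to reshape the flagellar wave. Models that impose an unchanging beat capture very little of this gain. A better opening estimate is 27 × 1.6, or about 43 µm/s. Support for the multiplier is slim, and tapered caps need their own measurement.

**2. How can the class measure the effect without seeing the tail?**

Record swimmers at zero field and at 7 mT, taking about 500 frames per second for three seconds. Smooth the cap positions over about 0.1 seconds, then divide the smoothed path length by elapsed time to get speed, v.

Next, subtract a moving average from the cap's orientation angle and compute the spectrum of what remains. The cap rocks with each beat, so the peak gives both beat frequency, f, and yaw amplitude. Compare f and distance per beat, v/f, between conditions. Expect similar f and larger v/f under power. The drop in yaw may be small even when the speed gain is large. These recordings cannot confirm a waveform change, since the tail is invisible.

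**3. What remains to be done before quoting a figure?**

Follow one swimmer while cycling the power, and check that it speeds up and slows down reversibly. Load empty caps and look for drift, because nearby electromagnets could pull on the iron. Then quote the speed measured at 7 mT, together with the medium, temperature and cap design. Guided tracks may be helical, so base any crossing time on progress along the steering direction.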